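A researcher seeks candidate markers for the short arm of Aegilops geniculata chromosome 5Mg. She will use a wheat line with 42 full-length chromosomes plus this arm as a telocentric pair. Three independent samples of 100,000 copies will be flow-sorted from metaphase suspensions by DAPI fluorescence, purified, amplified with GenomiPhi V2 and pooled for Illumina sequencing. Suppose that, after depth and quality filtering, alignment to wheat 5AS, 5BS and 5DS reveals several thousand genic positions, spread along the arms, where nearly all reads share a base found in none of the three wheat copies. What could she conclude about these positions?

The first thing I would consider is whether the sorted material is really the alien arm. A telocentric is much smaller than the 42 full-length wheat chromosomes, so it should separate well by DAPI fluorescence. Some wheat fragments or chromatids will come along, but they would mostly contribute wheat bases and dilute the difference. To explain a nearly unanimous non-wheat base at thousands of positions along the group 5 short arms, contaminants would have to dominate the reads and also differ from all three references. That is very unlikely.

GenomiPhi amplification gives uneven coverage and occasional errors or chimeras. However, each reaction starts with 100,000 copies, the polymerase proofreads, and three independent reactions are pooled. A new error would have to take over nearly all the reads at a site, which might happen rarely but could not produce this pattern. Uneven amplification mainly means that she will miss some real variants.

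Some positions could also reflect a misaligned paralogue, a reference error or a wheat copy that differs between cultivars. Those will make individual assays fail, but comparing genic sequence against all three homoeologues removes the main source of confusion, and thousands of real differences are expected between an Aegilops M-genome arm and wheat.

She can reasonably conclude that these positions are mostly true differences between 5MgS and the wheat reference copies, and that they are good candidate markers for the arm. Their spread suggests broad coverage, although their order on 5MgS is inferred from wheat. The natural next step is to turn a well-spaced subset into allele-specific assays and test them on the addition line, the Ae. geniculata donor and the wheat parents she intends to use.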